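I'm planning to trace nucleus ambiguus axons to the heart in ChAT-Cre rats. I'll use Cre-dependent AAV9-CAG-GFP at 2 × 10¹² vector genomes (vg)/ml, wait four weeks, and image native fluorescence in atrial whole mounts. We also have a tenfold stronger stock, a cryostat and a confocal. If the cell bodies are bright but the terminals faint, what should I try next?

One of your options strengthens a remote signal by loading more material into a vital center. The price of that trade can stay hidden until long after the wound heals. With the stronger stock beside the breathing circuits, you might exchange dim terminals for animals that never reach imaging.

In mice, AAV in the ventrolateral medulla reportedly causes sudden toxicity at two to three weeks, cause unknown. Diluting about tenfold to 1–2 × 10¹² vg/ml and injecting 50 nl at each of three sites is reported to avoid it while labeling cardiac ganglia in immunostained sections.

For rats the risk is only a suspicion, but work on detection first. Cut sections, stain for GFP and the ganglion marker PGP9.5, and quench with 0.1% Sudan Black. If you still need more virus, test a small increase in a few rats for all four weeks, with humane endpoints and daily checks of weight, breathing and activity.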